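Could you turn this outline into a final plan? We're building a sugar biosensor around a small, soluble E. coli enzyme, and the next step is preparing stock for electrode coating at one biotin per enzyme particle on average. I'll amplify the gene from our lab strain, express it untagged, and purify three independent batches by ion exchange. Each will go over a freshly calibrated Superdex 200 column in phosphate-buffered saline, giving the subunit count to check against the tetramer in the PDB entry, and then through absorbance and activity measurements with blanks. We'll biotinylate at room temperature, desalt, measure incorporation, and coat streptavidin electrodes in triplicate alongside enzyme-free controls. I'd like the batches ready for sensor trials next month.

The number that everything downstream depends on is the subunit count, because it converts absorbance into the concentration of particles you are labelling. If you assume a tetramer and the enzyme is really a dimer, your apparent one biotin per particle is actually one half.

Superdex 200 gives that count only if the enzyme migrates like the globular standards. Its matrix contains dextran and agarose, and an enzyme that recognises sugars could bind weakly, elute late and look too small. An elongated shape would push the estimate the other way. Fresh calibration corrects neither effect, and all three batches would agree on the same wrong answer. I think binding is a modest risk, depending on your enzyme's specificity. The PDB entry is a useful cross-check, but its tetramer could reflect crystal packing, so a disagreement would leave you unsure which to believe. If I would trust neither source when they disagree, I need to ask how easily they could agree by accident. The column gives a rough number that gets rounded, and knowing the deposited answer invites rounding to four. A hexamer reading a third low, through compactness, dissociation or matrix binding, would land exactly there. Your lab strain's protein may also differ from the one crystallised. None of this shows that the tetramer is wrong, but agreement is too weak a basis for your labelling ratio.

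Book SEC-MALS now, whatever the column eventually shows, because it measures mass without relying on elution position. Clone and express over the first two weeks, checking your sequence against the PDB entry. In week three, purify and assay the batches, and measure one by SEC-MALS in PBS at two concentrations spanning your working range, to see whether the assembly shifts. In week four, calculate particle concentration from the mass under labelling conditions, then biotinylate, desalt, measure incorporation and coat the triplicate electrodes alongside enzyme-free controls.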